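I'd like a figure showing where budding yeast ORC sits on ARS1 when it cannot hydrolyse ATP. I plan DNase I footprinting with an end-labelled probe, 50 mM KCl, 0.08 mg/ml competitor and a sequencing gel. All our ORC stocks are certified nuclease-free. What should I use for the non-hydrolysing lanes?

Stray nuclease is the usual fear in footprinting, but your stocks exclude it. The subtler issue is that mutating away one function can take another that uses the same parts, as the standard choice, Orc4-R267A, illustrates. In gel shifts at 150 mM KCl and 0.3 mg/ml competitor, it lacks the roughly sevenfold ATP stimulation of wild type, making hydrolysis look necessary for binding. There you would want wild type with ATPγS.

That defect shows up in a stringent assay, however. Your method, salt and competitor are exactly those in which the mutant gives a normal origin footprint.

Go ahead with R267A and ATP in the buffer you describe. Run it beside wild type and a lane without ORC, and read the protected region against a sequencing ladder.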